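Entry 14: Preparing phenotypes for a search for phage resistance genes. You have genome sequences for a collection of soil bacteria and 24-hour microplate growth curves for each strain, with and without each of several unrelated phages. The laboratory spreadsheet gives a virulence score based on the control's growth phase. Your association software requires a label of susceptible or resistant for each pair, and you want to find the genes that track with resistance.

Rebuild the labels from the raw curves first. A score that ends with the control's growth phase cannot see lysis that begins later. Strains killed late are then labelled resistant, which can hide real associations or point you towards genes that affect only timing.

To fix this, calculate the area under each curve from infection through hour 24 and divide it by the matching uninfected area. Assign "susceptible" where the quotient is less than 0.8, and use replicate controls to verify that noise alone does not cross that working limit. Run the association on these labels. Store the first time the cumulative quotient falls below 0.8 as a separate speed trait.

To check the fix, view every pair whose label differs from the spreadsheet's, and decide whether it shows a late collapse or an early one with recovery. Delayed killing has been described in only a narrow group of jumbo phages, so yours may show none. If curves are still sinking against their controls at the final reading, test a longer incubation before accepting a resistant label.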